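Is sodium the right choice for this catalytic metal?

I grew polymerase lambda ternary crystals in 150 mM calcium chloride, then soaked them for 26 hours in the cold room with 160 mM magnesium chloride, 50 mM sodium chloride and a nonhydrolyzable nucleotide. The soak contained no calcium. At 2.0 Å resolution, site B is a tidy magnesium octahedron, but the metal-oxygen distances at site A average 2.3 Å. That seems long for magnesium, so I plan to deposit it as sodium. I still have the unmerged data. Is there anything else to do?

Test a calcium/magnesium mixture first. Site A can still be roughly three-quarters calcium after a soak like yours. Your tidy site B says nothing about this, since it can exchange fully on its own, possibly along with the nucleotide. Even product from a reactive nucleotide would not settle it, because product builds up over hours and the metal you see is whatever was bound at freezing.

1. Write down every cation from purification, growth, soaking and cryoprotection. You have at least calcium, magnesium and sodium.

2. Place calcium and magnesium at site A as alternatives, with occupancies of 0.7 and 0.3.

3. Refine them with the total no greater than one, holding their B-factors close to those of the ligating oxygens. Keep site B independent, as you would any reactant and product fractions. Restart from, say, 0.3 and 0.7 to see whether the runs converge.

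4. Count electrons. Sodium and magnesium ions have 10 and calcium has 18, so a light ion modeled into a calcium-rich site gives positive difference density or a suspiciously low B-factor. Also refine calcium alone to obtain an occupancy p. If the site is full, its calcium fraction is about (18p − 10)/8, so p near 0.56 is compatible with none.

5. Loosen the distance restraints and measure again. Expect about 2.1 Å for magnesium, 2.3-2.5 Å for either calcium or sodium, and intermediate values for mixtures. Your 2.3 Å therefore cannot identify sodium.

6. Reprocess with Friedel mates separate and calculate an anomalous difference map. Calcium gives far more signal than the other two, particularly at longer wavelengths. Trust an absent peak only if sulfur or phosphorus peaks show up.

Report the fractions as approximate. Support for the 0.7 starting value is narrow, and your crystals may have exchanged fully. If there is no excess scattering, sodium is a reasonable assignment.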